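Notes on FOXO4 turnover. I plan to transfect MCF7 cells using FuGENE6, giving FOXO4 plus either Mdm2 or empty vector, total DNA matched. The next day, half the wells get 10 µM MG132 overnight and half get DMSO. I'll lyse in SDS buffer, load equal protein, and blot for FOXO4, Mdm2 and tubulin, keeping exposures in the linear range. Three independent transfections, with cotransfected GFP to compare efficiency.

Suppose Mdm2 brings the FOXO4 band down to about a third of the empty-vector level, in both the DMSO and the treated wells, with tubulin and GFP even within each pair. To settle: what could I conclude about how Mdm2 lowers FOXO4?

The band reports how much FOXO4 runs at its usual size, which reflects synthesis, destruction and any modification that moves it elsewhere. SDS lysis makes loss into an insoluble fraction unlikely, and even GFP and tubulin argue against differences in transfection or loading.

An inactive inhibitor would give the same reduction in both conditions even if the proteasome were responsible. However, MG132 would have to fail almost completely, since substantial partial inhibition should narrow a threefold gap. At 10 µM overnight, it is ample for MCF7 cells. The experiment also contains its own check, because Mdm2 is a short-lived proteasome substrate and should accumulate clearly in treated wells. Failure is unlikely, and those lanes would expose it.

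The inhibitor arrives a day after transfection, so the gap might already exist. Yet degradation fast enough to remove two thirds of the protein within this period implies brisk turnover, and blocking it overnight while synthesis continues should bring the levels appreciably closer. An unchanged ratio fits that explanation poorly.

Ubiquitinated FOXO4 could also leave the main band without being destroyed, or accumulate above it when degradation is blocked. To explain the result, those forms would have to hold about twice as much protein as the remaining band. Deubiquitinases usually return at least some spared substrate to its original size, and such a large shifted pool would probably be noticeable on the full-length blot.

Provided Mdm2 accumulates as expected and the missing signal is not higher in the lane, the reasonable conclusion is that Mdm2 lowers FOXO4 in this overexpression system largely independently of proteasomal degradation. The experiment does not identify the alternative route. Reduced transcript levels, reduced translation and other proteases remain possible, and measuring FOXO4 mRNA and protein half-life would begin to separate them.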